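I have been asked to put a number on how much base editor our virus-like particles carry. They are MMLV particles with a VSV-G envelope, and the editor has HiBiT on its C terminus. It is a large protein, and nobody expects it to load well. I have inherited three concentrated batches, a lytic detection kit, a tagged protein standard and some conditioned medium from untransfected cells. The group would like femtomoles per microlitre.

What would these tubes read if the editor had no tag? The conditioned medium cannot tell me, since it lacks the particles, and untagged MMLV/VSV-G particles can themselves give signal in this assay. With so little editor expected, I could end up converting pure background into femtomoles.

So my first job is to make three independent batches with untagged editor, with fresh tagged batches beside them, all concentrated the same way. A p30 ELISA will give me particle inputs that do not depend on HiBiT. Then I need one plate holding buffer, standards and every batch undiluted, tenfold diluted and a hundredfold diluted.

I will take off buffer and stay within the linear range. From each tagged reading I will subtract the untagged reading multiplied by the ratio of tagged to untagged p30. The remainder goes onto the standard curve only if it beats three standard deviations of my untagged batches at that input. If it fails, I write "undetected above particle background". If it barely passes, I blot for the editor before circulating a number.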